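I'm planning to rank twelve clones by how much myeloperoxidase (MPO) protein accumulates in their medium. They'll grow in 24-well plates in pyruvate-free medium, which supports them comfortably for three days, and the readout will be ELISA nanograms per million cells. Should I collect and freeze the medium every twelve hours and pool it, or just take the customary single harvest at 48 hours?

Best answer: A long stay in warm medium gives molecules time to react, so an assay for their original form can read low. Even without cells, riboflavin can dwindle in medium containing keto isoleucine, apparently through faster breakdown.

Your MPO may well change too. Hydrogen peroxide arising in the culture inactivates it, unequally between lines, which would spoil a comparison of activity per molecule. To mislead you, though, the change has to affect your readout. You want protein amount, and the ELISA counts MPO whether or not peroxide has inactivated it.

Take the single harvest. Spin out debris, dilute into the range of your standards, roughly 0.5–30 ng/mL, and normalise to cell number as planned.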